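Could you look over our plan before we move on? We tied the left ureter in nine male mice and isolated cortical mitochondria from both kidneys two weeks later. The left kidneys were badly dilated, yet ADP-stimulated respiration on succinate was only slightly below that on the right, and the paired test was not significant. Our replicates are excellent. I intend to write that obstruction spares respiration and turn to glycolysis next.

Both kidneys may be impaired. After two weeks of obstruction, mitochondria on the untied side can lose substantial succinate respiration, and a paired comparison cancels any shared loss. For now, write that you detected no difference between sides and cannot distinguish no effect from a bilateral one.

Next, run a fresh cohort with time-matched, sham-operated mice. Assay sham, left and right preparations together at equal protein concentration, and estimate all three differences with confidence intervals, pairing within mice. Left minus sham measures obstruction's effect. Right minus sham checks your control, which matters because evidence on this remains limited.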